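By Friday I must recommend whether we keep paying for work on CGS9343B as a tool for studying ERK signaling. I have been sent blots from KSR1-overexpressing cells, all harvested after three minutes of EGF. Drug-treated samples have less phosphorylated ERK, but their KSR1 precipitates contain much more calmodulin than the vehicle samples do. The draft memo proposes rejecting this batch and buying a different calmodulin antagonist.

I can't reject the batch on these blots. EGF normally ejects calmodulin from KSR1, and CGS9343B stops that without changing basal binding. Working drug can therefore leave extra complex, even after a long immunoprecipitation.

I will request an EGF-only time course, followed by vehicle and drug with and without EGF, repeated three times. If calmodulin per precipitated KSR1 starts equal and falls only with vehicle, while receptor activation stays intact, I will recommend continuing. Support beyond overexpressing cells is lacking, so the budget should include endogenous KSR1 and an unrelated antagonist.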